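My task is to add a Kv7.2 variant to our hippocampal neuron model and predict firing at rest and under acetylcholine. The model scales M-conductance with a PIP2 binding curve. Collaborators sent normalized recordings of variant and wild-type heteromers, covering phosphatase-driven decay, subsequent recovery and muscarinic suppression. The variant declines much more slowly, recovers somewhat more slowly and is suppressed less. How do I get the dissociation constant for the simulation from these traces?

Those traces cannot supply it. Treating decay as unbinding and recovery as binding would give tighter affinity, but a variant with this behavior can need more PIP2. Your model might then predict a quieter neuron when the real one has less M-current and fires more readily.

Ask for absolute current densities at +40 mV for both heteromers, with and without PIP5K to elevate PIP2, at identical channel DNA ratios. Request surface expression as well. Form the quotient of mean elevated density over mean basal density.

If the variant has normal surface expression, a basal deficit, a larger quotient and complete rescue, reduce its resting conductance accordingly and shift its curve toward higher PIP2. Robust basal current with a smaller quotient justifies the opposite shift. Fit decay and recovery with separate kinetic parameters. Until those data arrive, simulate both directions and call the prediction unresolved.

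The quotient gives a direction without separating binding from gating, and evidence for this discordance is limited. For a numerical half-activating concentration, request diC8-PIP2 curves from excised patches and use the shift relative to wild type.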